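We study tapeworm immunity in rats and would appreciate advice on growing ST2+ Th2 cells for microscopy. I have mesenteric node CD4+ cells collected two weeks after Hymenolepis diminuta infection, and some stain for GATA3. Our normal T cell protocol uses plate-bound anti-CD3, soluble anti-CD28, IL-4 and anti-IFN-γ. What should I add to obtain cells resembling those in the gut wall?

Adding IL-33 to your normal protocol is the obvious move, but in helminth-primed mouse cells, anti-CD3/CD28 keeps ST2+ cells rarer and fewer even then. Having met antigen in the host, such cells need just IL-2 and IL-33.

Try five days in antibody-free wells with 100 U/mL human IL-2 and 25 ng/mL IL-33, without IL-4. These doses come from mice infected with Heligmosomoides polygyrus, and rats are untested. Use IL-33 active on rat cells, and compare absolute GATA3+ST2+FOXP3− counts with IL-2-only and anti-CD3/CD28 wells before committing.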